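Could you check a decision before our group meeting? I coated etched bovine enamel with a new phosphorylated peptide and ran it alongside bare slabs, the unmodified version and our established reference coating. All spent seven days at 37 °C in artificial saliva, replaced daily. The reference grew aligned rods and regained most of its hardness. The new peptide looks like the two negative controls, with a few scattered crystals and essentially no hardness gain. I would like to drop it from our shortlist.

Go ahead and drop it. A capable coating can look inactive when a highly supersaturated buffer heaps disordered mineral on every specimen. Your slabs, however, had a week in artificial saliva, where the negative controls stayed almost bare and the reference worked, so the comparison is fair.

Calculate each slab's hardness recovery as (treated − etched)/(sound − etched), and present the group means with confidence intervals beside your images. Report that the candidate did not guide repair under these conditions. There is no need to repeat it in another medium.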